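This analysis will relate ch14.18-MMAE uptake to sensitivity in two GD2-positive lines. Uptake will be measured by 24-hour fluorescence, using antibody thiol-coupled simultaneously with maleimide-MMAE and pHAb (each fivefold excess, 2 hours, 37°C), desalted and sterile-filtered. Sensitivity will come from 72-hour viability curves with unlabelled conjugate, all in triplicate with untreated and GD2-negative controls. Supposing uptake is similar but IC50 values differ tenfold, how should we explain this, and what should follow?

Uptake assays of this kind were developed largely on protein receptors that carry antibody to lysosomes, making acid-dependent fluorescence a reasonable proxy for drug delivery. GD2 is a glycolipid that can also recycle through mildly acidic endosomes. Because pHAb brightens as pH falls, it favours late compartments, but it does not report linker cleavage or drug retention. Routing could therefore differ somewhat, although hiding a tenfold difference in lysosomal delivery behind similar signals would take a large divergence.

Dye and drug also compete, with ten equivalents offered to at most eight thiols. The tracer may carry less drug than the unlabelled conjugate, but recognition depends on the Fab, and both lines receive the same tracer. Lower loading would have to distort uptake severalfold in just one line, which is implausible.

The likeliest explanation lies after internalisation, in drug release, efflux or intrinsic sensitivity to MMAE, including proliferation rate. Free MMAE should next be titrated on both lines over 72 hours. A similar tenfold gap would implicate payload sensitivity or efflux, which a P-glycoprotein inhibitor can help separate. Equal sensitivity would point to trafficking or processing, to be examined by lysosomal colocalisation and measurement of released MMAE.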